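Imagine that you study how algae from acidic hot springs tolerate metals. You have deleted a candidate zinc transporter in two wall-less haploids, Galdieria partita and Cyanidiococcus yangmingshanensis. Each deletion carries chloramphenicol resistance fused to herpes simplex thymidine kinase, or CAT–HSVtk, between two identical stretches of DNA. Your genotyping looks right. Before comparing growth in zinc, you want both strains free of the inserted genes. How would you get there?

The cells do the first part for you. Occasionally the direct repeats recombine and the cassette drops out. Your task is to kill everything else, using a drug that HSVtk makes lethal.

Most of you would put ganciclovir in both flasks. For Galdieria, that is fine, and you should keep it. But Cyanidiococcus expressing this fusion is only slightly inhibited by ganciclovir. Think about what that means when the cells you want are rare. A huge majority that grows a little more slowly is still a huge majority. We do not know why the genera differ, so remember that sharing a marker does not guarantee sharing a drug.

For Cyanidiococcus, write down 5-fluoro-2′-deoxyuridine, known as 5-FdU or floxuridine. Read the bottle carefully, because 5-fluorouracil and 5-fluoroorotic acid are different chemicals. The kinase converts 5-FdU into 5-FdUMP, and that inhibits thymidylate synthase, depriving the cell of a building block for DNA.

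At the bench, you transfer the cells to acidic liquid medium, such as MA, with no chloramphenicol and with ten micrograms of 5-FdU per milliliter. You need four cultures: mutant and wild type, each with and without drug. With a new strain or medium, add twofold steps above and below that dose. Our numbers rest on a single haploid background, and they do not establish conditions for Cyanidium or walled diploids.

On day seven, look for the dose that leaves most mutant cells dead and wild type living. If none does more than slow growth, try another substrate for the kinase before giving up on it.

Now, resist throwing away the dead-looking flask. Around day twenty-one, the recombinants should grow up. Isolate clones and do two PCRs, one spanning the site and one detecting the cassette. Finally, show that chloramphenicol sensitivity is back. Why bother? Because a cell with a broken kinase can also survive, with your cassette still in place.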